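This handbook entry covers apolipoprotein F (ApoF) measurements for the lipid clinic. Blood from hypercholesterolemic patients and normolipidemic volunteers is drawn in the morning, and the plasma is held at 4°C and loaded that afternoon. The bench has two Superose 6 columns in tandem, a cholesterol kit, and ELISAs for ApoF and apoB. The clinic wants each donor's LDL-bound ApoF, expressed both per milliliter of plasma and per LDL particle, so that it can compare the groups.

The usual approach is to count only the ApoF eluting with LDL, and its flaw appears in plasma kept for many months at −80°C. There, ApoF gradually leaves LDL and forms a peak near 96 kDa, which must be added back. Clinic plasma is loaded on the day of collection without freezing, so the LDL peak alone is the right measurement.

1. Measure plasma lipids first, because filtering can remove up to half of the triglyceride. Reserve some plasma for total ApoF, which you will need to check recovery.
2. Pass the plasma through a 0.45 µm filter. This protects the columns without detectable loss of ApoF.
3. Load 250–500 µL and collect 1 mL fractions. Record the load, since the final concentration depends on it.
4. Assay cholesterol in the fractions to locate LDL independently of its ApoF content.
5. Measure ApoF across LDL and far enough beyond it to find the next valley. End the LDL peak there, because the following 470 kDa peak is HDL-associated.
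6. Multiply ApoF concentration by volume for each LDL fraction and add the amounts. Divide by the plasma volume loaded to allow comparison between runs. Apply no storage correction.
7. Measure apoB across the whole LDL peak, then divide moles of LDL-bound ApoF by moles of apoB. Each LDL particle has one apoB, so this gives ApoF per particle.
8. On a representative run, assay ApoF through to beyond albumin and compare the total with the reserved plasma. Losses should be under about 10%, and larger losses call for troubleshooting because they could bias the result.
9. Report the LDL values as direct measurements. Normolipidemic plasma has roughly 1 µg/mL on LDL, which is a useful check on your arithmetic, although hypertriglyceridemic donors may have none detectable.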